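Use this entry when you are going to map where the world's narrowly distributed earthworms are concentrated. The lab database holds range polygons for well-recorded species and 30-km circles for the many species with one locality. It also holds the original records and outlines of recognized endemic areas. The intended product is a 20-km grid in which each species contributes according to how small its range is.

1. Map summed 1/A, where A is range area. Look for isolated specks, since numerous one-locality species can dominate this score.
2. Remap with 1/(A + c), which limits their weight. Start at c = 60,000 km², then try 15,000 and 120,000, as no value is established for earthworms.
3. Overlay record density and endemic areas to judge the specks.
4. Keep 1/A if specks are few, and damp little or not at all if well-surveyed surroundings lack those species. For collecting sites amid unsampled land, choose a c that fades them while preserving known centers.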